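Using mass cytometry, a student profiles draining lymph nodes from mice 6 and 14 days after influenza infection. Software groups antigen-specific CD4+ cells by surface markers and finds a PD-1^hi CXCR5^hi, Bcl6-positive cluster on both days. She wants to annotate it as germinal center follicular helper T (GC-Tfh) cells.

**Does one label fit both days?**

Probably not. This phenotype precedes GCs, initially with Bcl6 like that of intermediate PD-1+ CXCR5+ cells. Its Bcl6 is far higher once GCs mature.

**What should she calculate?**

With fixed gates, she should use each day's mean Bcl6 signals to find (high − naive) / (intermediate − naive), expecting about 1 early.

**What justifies the annotation?**

She needs a value clearly above 1, plus GC B cells and GL7+ IgD-negative areas in tissue. Labs report mixed findings, so she should verify the rise herself.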